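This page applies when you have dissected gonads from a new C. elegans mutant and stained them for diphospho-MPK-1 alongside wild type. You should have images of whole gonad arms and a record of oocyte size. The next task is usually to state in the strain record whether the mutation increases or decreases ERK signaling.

1. Score early pachytene, midpachytene, the loop and proximal oocytes separately, because Ras-driven small oocytes are linked to precocious activation in early pachytene.
2. Do not record increased signaling from a bright loop alone. Losing rskn-1 produces one while suppressing activated Ras and enhancing weak mpk-1.
3. Cross into activated let-60 and weak mpk-1, scoring oocytes at 20 and 25 °C because phenotypes can depend on temperature.
4. Assign direction from these crosses, since they test output. Suppressing let-60 while enhancing mpk-1 indicates that the mutation lowers it. The opposite indicates an increase.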